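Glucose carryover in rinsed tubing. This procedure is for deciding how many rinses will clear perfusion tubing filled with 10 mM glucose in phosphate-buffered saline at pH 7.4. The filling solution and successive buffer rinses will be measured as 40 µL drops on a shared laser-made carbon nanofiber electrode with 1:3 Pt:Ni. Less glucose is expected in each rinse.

Readings come from oxidized nickel reacting with glucose after platinum generates hydroxide. At 10 mM, that current declines with reuse despite the pulse, so later rinses could look misleadingly clean.

1. Apply −0.9 V versus Ag/AgCl for 20 s, unstirred, to make hydroxide.
2. Immediately scan from 0 to +0.8 V and back to obtain the signal.
3. Hold at −0.2 V for 60 s in that drop, because this protects reuse better than 0 or +0.2 V.
4. Replace the drop so the next pulse starts in fresh solution.

Follow all four steps for every rinse and standard.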